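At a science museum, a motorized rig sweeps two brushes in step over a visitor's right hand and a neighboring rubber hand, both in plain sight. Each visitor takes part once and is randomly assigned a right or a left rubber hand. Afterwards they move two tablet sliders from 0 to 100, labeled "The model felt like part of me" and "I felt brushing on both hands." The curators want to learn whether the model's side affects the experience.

**Question 1. Which numbers should the curators compare, and how?**

They should compare the ownership slider alone. The groups are independent, so Welch's test applies: t = (m₁ − m₂)/√(s₁²/n₁ + s₂²/n₂), using each group's mean, standard deviation and size. Touch is a separate, secondary outcome. Pilot data should set the group sizes, because sample sizes for paired designs do not transfer.

**Question 2. Why would averaging the sliders weaken the test?**

When the real hand is visible, a wrong-sided model can lose ownership while visitors still feel the brushing on both hands about as strongly. Averaging then halves the gap between groups, usually without halving the scatter, so a real effect can be missed. For the same reason, strong touch ratings in the left-model group do not demonstrate ownership or a faulty rig.

**Question 3. If touch does not differ significantly, is it independent of side?**

That does not follow. Support for preserved touch is limited, and a small effect remains possible. The curators should choose a negligible margin beforehand and check that the 90% confidence interval for the group difference lies entirely inside it.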